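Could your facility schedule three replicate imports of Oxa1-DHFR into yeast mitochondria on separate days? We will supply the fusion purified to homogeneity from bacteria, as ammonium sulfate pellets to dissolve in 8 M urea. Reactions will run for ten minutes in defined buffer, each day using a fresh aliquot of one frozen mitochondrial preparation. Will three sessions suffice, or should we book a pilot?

Repeated thawing would be the usual concern across days, but your separate aliquots avoid it. What caught our attention was the denaturing step, since anything that pulls a protein apart can also cost it useful binding partners. When Oxa1-DHFR is made in reticulocyte lysate, precipitation and urea reduce its import, probably because targeting factors acquired there are shed. We keep such precursors in their lysate.

For that loss to occur, the factors must be present to begin with. Your protein is pure and never encounters lysate, so it has none to lose.

Three sessions will do, with no pilot on that account. Urea is a standard preparation for purified precursors. Each day we'll dissolve a pellet and dilute it straight into mitochondria prewarmed to 30°C with 2 mM ATP and 2 mM NADH, then measure protected mature protein as usual.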